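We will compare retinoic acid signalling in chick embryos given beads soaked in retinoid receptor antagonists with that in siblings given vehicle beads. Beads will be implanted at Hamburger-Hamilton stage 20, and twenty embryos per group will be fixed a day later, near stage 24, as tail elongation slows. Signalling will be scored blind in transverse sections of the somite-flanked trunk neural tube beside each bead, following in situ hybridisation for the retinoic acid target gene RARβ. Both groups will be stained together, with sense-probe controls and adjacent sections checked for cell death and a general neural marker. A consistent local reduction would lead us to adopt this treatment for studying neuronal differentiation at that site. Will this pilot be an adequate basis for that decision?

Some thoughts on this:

Is there still retinoic acid signalling to inhibit between stages 20 and 24? The tail bud is changing its retinoid environment as elongation slows, which could complicate a measurement there. The scored tissue, though, is trunk neural tube flanked by somites. Neighbouring mesoderm supplies retinoic acid at these stages, and the neural tube expresses RARβ, so I expect a baseline from which a fall can be seen.

The bead is also a foreign body that wounds tissue, presses on it and releases solvent, and it may adsorb some natural retinoid. Could that mimic inhibition? Vehicle beads in siblings share those effects, so they should not create a consistent difference between groups. The antagonists themselves might be toxic near their source, and fewer healthy cells would mean less RARβ staining. But damage sufficient to explain a clear reduction should show up as cell death or a diminished neural marker in the adjacent sections.

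What about RARβ being a receptor as well as a reporter? Blocking signalling lowers its expression, which may lower responsiveness further. That feedback prevents me from reading staining as a linear measure of inhibition, but it acts in the same direction as the treatment, and the decision needs only a reproducible reduction. Likewise, if the tissue compensates by making more retinoic acid, that would shrink the difference and could not readily produce a false success.

Could the colour reaction manufacture a result? Development time affects intensity, but both groups are stained together, sense probes reveal background, and blind scoring limits wishful reading. With twenty embryos per group, the standard error of the difference is about a third of the standard deviation between embryos, so a substantial local effect should stand out.

The pilot tests the intended pathway in the very tissue where differentiation will be studied. I am reasonably confident that it is an adequate basis for adopting the treatment, and I would run it as designed.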